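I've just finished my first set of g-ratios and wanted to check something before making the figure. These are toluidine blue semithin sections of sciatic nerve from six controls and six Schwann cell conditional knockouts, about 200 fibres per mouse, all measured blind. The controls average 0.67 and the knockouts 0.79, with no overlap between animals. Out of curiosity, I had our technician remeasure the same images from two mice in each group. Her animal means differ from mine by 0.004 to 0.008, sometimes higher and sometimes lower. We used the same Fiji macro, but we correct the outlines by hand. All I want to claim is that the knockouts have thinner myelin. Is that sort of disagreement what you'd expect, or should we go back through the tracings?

Yes, that is normal for hand-corrected outlines, and you don't need to retrace. Your largest disagreement, 0.008, is one fifteenth of the 0.12 difference between genotypes, and it runs in both directions.

For the figure, plot one point per mouse and run the statistics on the animal means, with six per group. Add a scatter plot of g-ratio against axon diameter from your existing measurements, since it lets readers see whether myelin is thinner at a given axon size. The agreement between observers deserves a sentence in the methods.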